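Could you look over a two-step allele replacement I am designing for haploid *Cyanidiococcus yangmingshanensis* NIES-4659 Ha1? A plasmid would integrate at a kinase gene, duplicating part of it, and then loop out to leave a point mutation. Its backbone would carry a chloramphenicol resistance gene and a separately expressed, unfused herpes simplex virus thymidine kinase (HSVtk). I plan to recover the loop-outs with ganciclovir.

Ganciclovir is customary, but it barely slows Ha1 carrying HSVtk fused to the chloramphenicol resistance enzyme. If your unfused version behaves likewise, which is unsettled, unresolved integrants will swamp your loop-outs.

First grow wild type and your integrant for 7 days under your selection conditions. Compare no drug, ganciclovir up to 2 mg/mL, and a separate 5-fluoro-2′-deoxyuridine (5-FdU) series including 10 and 20 µg/mL. Keep ganciclovir if it kills only the integrant. If neither drug does, check HSVtk sequence and expression and widen the doses. If only 5-FdU does, use that dose for 3 weeks and confirm backbone loss by PCR.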